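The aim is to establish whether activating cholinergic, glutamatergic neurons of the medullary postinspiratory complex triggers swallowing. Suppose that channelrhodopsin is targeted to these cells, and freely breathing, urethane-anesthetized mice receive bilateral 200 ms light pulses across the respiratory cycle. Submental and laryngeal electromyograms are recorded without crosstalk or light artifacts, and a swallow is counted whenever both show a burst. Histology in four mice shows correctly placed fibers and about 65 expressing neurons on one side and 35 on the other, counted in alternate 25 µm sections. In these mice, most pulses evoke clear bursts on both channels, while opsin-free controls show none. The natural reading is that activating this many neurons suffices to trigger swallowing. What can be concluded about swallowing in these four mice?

The responses appear to be real and opsin-dependent. Crosstalk and light artifacts are excluded, and the silent opsin-free controls dispose of heating or visible light as the cause.

The cell count is approximate. About 100 neurons in alternate sections implies up to roughly 200 in total, and expression does not show how many the light recruited. Still, a small, unevenly distributed population could drive a downstream pattern generator, so neither the number nor the asymmetry rules out swallowing.

The harder question is what was counted. A swallow is an ordered sequence, with submental activity typically leading laryngeal activity by something like tens of milliseconds while inspiration is suppressed. A 200 ms pulse is about as long as an entire mouse swallow, so it could contain either that sequence or muscle activity simply driven for as long as the light is on. Both would satisfy the rule of a burst on each channel.

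That alternative is particularly plausible here. This region is associated with postinspiratory drive, which narrows the larynx, and submental muscles also contract in airway movements other than swallowing. Because pulses fall throughout the respiratory cycle, they could evoke swallows at some phases and non-swallow laryngeal activation at others. Opsin-free controls would show neither, so they cannot distinguish the two. The true proportion of swallows could be high, low or zero in any of these mice.

I would rescore the existing traces against spontaneous or water-evoked swallows, recording that reference if necessary, and compare burst order, shape and duration relative to the light. Until then, the supported conclusion is that stimulation evokes submental and laryngeal activity in these four mice. Whether this number of neurons suffices to trigger swallowing remains unestablished.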